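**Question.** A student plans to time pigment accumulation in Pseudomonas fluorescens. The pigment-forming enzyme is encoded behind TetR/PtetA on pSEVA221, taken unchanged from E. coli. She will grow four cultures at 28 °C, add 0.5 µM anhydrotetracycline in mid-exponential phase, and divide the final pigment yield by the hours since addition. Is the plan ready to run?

**Model answer.** Her clock depends on an off state unmeasured in this host. Engineered inactivity is often partial: a receptor redesigned for a new chemical can still answer its original hormone, probably through leftover affinity. If her enzyme is present early, pigment made beforehand will inflate the calculated rate.

In the related P. putida, this cassette can be nearly fully on without inducer, despite low copy number and good regulation in E. coli. The cause is unknown and Tet results differ between labs, so for P. fluorescens this is only a suspicion.

She should first put GFP in her exact cassette and backbone, and compare induced, uninduced and empty-vector cells by cytometry over two hours in both hosts. If uninduced cells are already bright, she needs to retune or replace the regulator.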